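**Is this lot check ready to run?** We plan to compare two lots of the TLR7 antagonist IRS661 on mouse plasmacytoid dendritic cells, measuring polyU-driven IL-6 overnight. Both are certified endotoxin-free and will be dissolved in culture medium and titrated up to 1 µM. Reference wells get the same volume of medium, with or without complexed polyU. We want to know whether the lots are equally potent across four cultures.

**Best answer:** Endotoxin is the usual worry with IL-6, but your certificates cover that.

I would look next at what defines the full response. Whenever a reference group receives a dummy treatment, any activity in that dummy gets built into the calculated effect. IRS661 assays are vulnerable because the customary 15-mer control can induce IL-6 and IFN-α in these cells at 1 µM. It also boosts polyU-driven IL-6, flattering the antagonist, which is why specificity experiments need a validated scramble.

For that to happen, though, the reference wells must contain the control oligo. Yours get only the medium that the cells already live in, and comparing potency makes no claim about sequence specificity.

Run it as written. Put both lots on each culture's plate, subtract the unstimulated baseline, and compare their inhibition curves.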